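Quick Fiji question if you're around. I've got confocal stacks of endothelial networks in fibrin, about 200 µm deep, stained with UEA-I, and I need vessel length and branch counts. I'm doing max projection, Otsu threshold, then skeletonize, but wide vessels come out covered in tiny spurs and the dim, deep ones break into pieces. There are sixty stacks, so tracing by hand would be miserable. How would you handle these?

I'd fix the mask before skeletonizing, since rough edges cause the spurs and global Otsu loses the dim vessels.

Before projecting, subtract background with a rolling ball larger than your widest vessel and compensate for depth with Bleach Correction (Simple Ratio), excluding empty slices. Project, blur with a sigma of about 2 µm, convert to 8-bit and try Auto Local Threshold with Phansalkar, using a radius around your widest vessel's diameter.

Close small gaps, median filter the mask and remove specks with Analyze Particles. Avoid Fill Holes, which fills real vessel loops. Skeletonize, prune terminal branches shorter than roughly one vessel diameter, then run Analyze Skeleton. Use a length-based pruning script, because the built-in "Prune ends" removes real sprouts too. If that's fiddly, AngioTool is convenient, and Labkit helps when thresholding still fails.

Projecting 200 µm turns overpasses into false junctions, so for true branch counts, segment and skeletonize in 3D after resampling to isotropic voxels. Tune on five varied stacks, check a few crops by hand, then batch all sixty with fixed settings and saved overlays.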